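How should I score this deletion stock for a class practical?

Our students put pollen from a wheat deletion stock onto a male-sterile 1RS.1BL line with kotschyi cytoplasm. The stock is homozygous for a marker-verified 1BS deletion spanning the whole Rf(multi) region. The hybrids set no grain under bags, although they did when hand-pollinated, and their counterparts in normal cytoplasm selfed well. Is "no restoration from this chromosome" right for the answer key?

Best answer: A quick verdict from a sterile F1 can label a good restorer allele as inactive, but only if the locus is there to be misjudged. With an intact 1BS, you would withhold the score until you had backcrossed, since seed set often returns at the same gene dose. Your stock's deletion covers the entire Rf(multi) region, and the tester's rye arm supplies no copy either. Another generation cannot bring back a gene that is physically missing. Your answer key is correct, and the students can score directly from these hybrids.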